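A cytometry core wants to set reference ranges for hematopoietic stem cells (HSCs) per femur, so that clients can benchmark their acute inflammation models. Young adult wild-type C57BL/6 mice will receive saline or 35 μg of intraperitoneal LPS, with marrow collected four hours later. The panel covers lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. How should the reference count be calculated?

Let N be the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ count and f its CD201⁺ fraction. Requiring CD201 yields N × f cells, so:

Measured LPS/saline ratio = (N after LPS / N after saline) × (f after LPS / f after saline).

Under these conditions, the first factor stays near one while the second drops markedly. Their product therefore falls whether or not any stem cell has disappeared. Dimming of the same cells is the probable, though unproven, explanation. Swapping Sca-1 for CD201 could distort the count similarly. Base the ranges on N, and tabulate f, N × f and CD201 intensity separately.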